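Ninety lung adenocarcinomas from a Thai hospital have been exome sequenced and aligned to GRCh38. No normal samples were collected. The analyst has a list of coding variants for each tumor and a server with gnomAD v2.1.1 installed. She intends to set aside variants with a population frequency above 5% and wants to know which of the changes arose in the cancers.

Tumor reads contain both inherited and acquired variants. A frequency filter removes an inherited allele only if it is listed and its listed frequency exceeds the cutoff. Large samples make listed frequencies precise, but listing also depends on coverage, calling and genome build. Hence even very common alleles can escape, and missing must mean unknown.

Because gaps differ between resources, she should normalize her calls, take the highest ancestry-matched frequency across current gnomAD exomes and genomes, ExAC, 1000 Genomes and Thai panels, and remove variants exceeding 5%. Updating alone may raise removals by tens of percent.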